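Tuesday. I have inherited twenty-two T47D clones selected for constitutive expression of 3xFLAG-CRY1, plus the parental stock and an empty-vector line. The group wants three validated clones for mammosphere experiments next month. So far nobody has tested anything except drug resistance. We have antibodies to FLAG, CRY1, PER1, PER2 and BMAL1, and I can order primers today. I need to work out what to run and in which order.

My instinct is to shortlist the lanes with the most CRY1. But these cells should retain the clock loop, even if they don't cycle. Added CRY1 will inhibit CLOCK-BMAL1, reducing native CRY1 and the PERs that protect it. A good clone might have upward of tenfold more mRNA, stronger repression, and less total protein than the parent. So I can't demand extra protein, even just to thin the field.

I'll harvest everything from adherent cultures, since suspension alone can lower CRY1.

First, I'll blot for FLAG and carry forward every clone with a full-length band, faint ones included.

Second, I'll load equal protein for anti-CRY1, separate the slower tagged band from the native one, and expose for signals at or below parental. I'll quantify both bands and their sum. A fading native band would be encouraging. Where the sum is low, I'll measure total CRY1 mRNA for silencing and check whether the tag could hide the epitope.

Third, every FLAG-positive clone gets DBP qPCR beside both controls. CRY can repress glycolysis, so I'll skip GAPDH and use RPLP0 once I've checked that it is steady. Relative expression is 2^(−ΔΔCt), with ΔCt being DBP minus RPLP0 and ΔΔCt being clone minus parent.

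Fourth, I'll look for reduced PER1 and PER2 proteins and increased BMAL1, which presumably rises as its NR1D repressors decline.

Fifth, I'll rank by repeatable DBP repression and fit to that pattern, taking cutoffs from the spread of my control replicates. Clones without tagged protein or a target response go. Mammosphere formation gets no vote, because it is what we want to study.

I mustn't start requiring low protein either. The evidence for it is slim, clonal variation could contribute, and faster degradation is only a proposal. I'll see whether my independent clones agree, then hand them over as having "increased CRY1 activity."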